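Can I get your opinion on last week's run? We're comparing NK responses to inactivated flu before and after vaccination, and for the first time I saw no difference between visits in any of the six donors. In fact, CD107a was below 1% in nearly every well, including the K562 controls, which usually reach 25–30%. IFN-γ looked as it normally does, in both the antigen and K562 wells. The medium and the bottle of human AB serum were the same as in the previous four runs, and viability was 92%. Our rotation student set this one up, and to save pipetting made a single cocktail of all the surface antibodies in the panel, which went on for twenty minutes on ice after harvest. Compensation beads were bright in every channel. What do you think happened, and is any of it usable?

My bet is that anti-CD107a went into the surface cocktail. It needs to be present during stimulation, because CD107a is rapidly internalised after degranulation. Normal IFN-γ shows that the cells responded, and bright beads argue against a dead fluorochrome. Ask the student when it went in.

The IFN-γ and phenotyping should be usable, but discard the CD107a data. If IFN-γ also shows no difference between visits, that may be real for these donors, though check visit labels and vaccine antibody titres.

Repeat from spare vials with paired visits together, adding anti-CD107a at the start and monensin with brefeldin A for the last four to five hours. First compare both staining timings on spare PBMC with K562. If both fail, try a fresh antibody vial and check the detector assignment.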